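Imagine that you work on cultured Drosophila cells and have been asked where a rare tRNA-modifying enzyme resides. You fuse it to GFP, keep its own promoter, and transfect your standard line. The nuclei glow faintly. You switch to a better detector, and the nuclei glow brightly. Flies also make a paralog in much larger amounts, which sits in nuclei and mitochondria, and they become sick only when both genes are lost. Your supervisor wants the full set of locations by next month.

Most of you would answer "the nucleus" and stop. But notice what both pictures had in common. The cells were full of the other enzyme. An abundant, redundant paralog, though it carries no tag, can leave your protein undetectable in one of its compartments, and a better detector may not help.

So change the cells. Take a verified knockout of the paralog and its parental line, and transfect both with that same native-promoter fusion. That is the comparison I want you to remember. Stain the mitochondria, match the settings, set background from dye-only cells of each line, and count positive cells in single optical sections. As a second test, drive the fusion from a strong promoter in parental cells.

If both tests show mitochondria, you have good support for targeting. If only overexpression does, you may have caused mistargeting. Always say which conditions revealed the location.

Our evidence for this effect is thin, comes from plants, and gives no mechanism. Check it in your own cells by putting the paralog back.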